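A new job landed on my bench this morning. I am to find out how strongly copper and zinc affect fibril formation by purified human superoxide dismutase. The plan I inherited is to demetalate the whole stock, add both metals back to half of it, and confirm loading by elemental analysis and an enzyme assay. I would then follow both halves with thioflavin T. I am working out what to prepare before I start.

What stands out is that copper salt will meet a protein carrying free cysteines. Copper can catalyze their oxidation beyond the reach of a reductant, yet the product can be fully loaded and fully active. Both planned checks would pass, and the halves would differ in more than metal. Protein made this way can look far more resistant to aggregation than protein loaded by cells. Whether oxidation itself causes that is unsettled, but I need to change the plan either way.

First, I must not demetalate everything. An as-isolated portion is my way around reconstitution, and it needs its own elemental analysis because it may well be short of copper.

Second, I need a thiol comparison of as-isolated, apo and reloaded material, plus a variant with no free cysteines as a blank. I'll treat each at 0.5 mg/ml with 3 mM of 5 kDa maleimide-PEG, dissolved just before use, in 1% SDS at pH 7. After three hours at 37 °C, SDS-PAGE should show one upward step per labeled cysteine. I'll score against the as-isolated material, as buried sites can be slow to react.

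Third, any missing thiols call for intact mass spectrometry, where +32 or +48 Da points to added oxygen. Relabeling after reduction and buffer exchange will tell me whether they can be recovered.

Fourth, the reloaded enzyme has to face conditions that make the as-isolated enzyme aggregate. Plain neutral buffer generally won't while the disulfide is intact, so I'll use 0.1 M TCEP at pH 7, shaken with a Teflon bead at 37 °C. I'll record well past the typical lag of 10 to 35 hours and include reloaded protein that I have demetalated a second time.

Finally, I'll attribute inhibition to bound metal only if the thiols remain and that second demetalation lifts it. Otherwise, my answer will rest on as-isolated versus apo, with the real metal occupancy alongside.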